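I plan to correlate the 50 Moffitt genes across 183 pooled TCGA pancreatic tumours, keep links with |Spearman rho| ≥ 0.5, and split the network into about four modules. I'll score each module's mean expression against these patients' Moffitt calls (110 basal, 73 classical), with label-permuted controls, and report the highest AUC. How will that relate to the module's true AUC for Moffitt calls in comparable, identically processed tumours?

It helps to trace where the labels enter your calculation. The correlations, threshold, modules and mean scores all use expression alone, with no weights fitted to the calls. The labels first matter when you calculate about four AUCs and choose the largest, so that choice is the main opportunity for overfitting.

With 110 and 73 patients, the standard error of an AUC is roughly 0.02 to 0.03 for values around 0.85 to 0.9, and smaller above that. Picking the best of four equally good, independent modules would add about one standard error. Your modules will be correlated and probably unequal, so I'd roughly expect optimism of 0.01 to 0.02 or less. That is far too little to create strong discrimination. Your permuted maxima should sit around 0.55 if you repeat the selection each time, but that excess over 0.5 overstates the bias when the signal is strong.

Some information can be lost along the way. Thresholding may leave genes unconnected, and using absolute correlations can put opposing basal and classical genes in one module, where they partly cancel in the mean. Check the signs within each module. Any such loss would also occur in new tumours, however, so it lowers the reported and true AUC together.

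Finally, the calls themselves derive from these genes, so high agreement is largely built in. That would undermine a claim of independent biological validation, but your target is the Moffitt call itself, and the same relationship will hold in comparable tumours.

Your highest AUC should therefore be close to that module's true AUC, probably high and only slightly optimistic, with sampling uncertainty of a few hundredths. Keep its genes, direction and scoring fixed, and its discrimination should carry over as a measure of how well it reproduces Moffitt calls.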